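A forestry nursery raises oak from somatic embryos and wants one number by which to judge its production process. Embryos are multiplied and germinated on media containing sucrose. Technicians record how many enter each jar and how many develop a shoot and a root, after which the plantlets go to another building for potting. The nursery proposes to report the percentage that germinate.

Of N embryos, a fraction c germinates, and a fraction s of those survives potting. Established plants number Ncs, so yield is Y = cs. Germination alone omits s, which depends on root quality, which in turn can depend on the germination sugar. In black pepper, substituting glucose for sucrose thickens taproots and can roughly double Y, mainly through s. Oak may prefer another sugar. It follows that the nursery should compare 3% glucose with 3% sucrose in at least three jars each, grade the roots, harden both sets alike, and choose the larger Y.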